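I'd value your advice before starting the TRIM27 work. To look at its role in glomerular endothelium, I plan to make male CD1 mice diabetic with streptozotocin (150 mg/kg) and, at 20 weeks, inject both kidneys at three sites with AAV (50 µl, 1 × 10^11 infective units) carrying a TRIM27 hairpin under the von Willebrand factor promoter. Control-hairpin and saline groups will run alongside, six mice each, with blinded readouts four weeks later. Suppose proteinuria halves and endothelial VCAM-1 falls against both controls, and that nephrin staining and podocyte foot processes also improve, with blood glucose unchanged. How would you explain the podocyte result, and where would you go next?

AAV can enter several kidney cell types, but the promoter determines where the hairpin is made, and von Willebrand factor's is endothelial-selective. Could you nevertheless be silencing TRIM27 in podocytes directly? That would require both efficient entry into podocytes, which are hard to transduce, and enough expression from a promoter they normally keep off. A little leak is possible, but it is unlikely to explain this much recovery. Your controls cover the injection and vector, and glucose hasn't moved.

So I'd read the podocyte improvement as secondary to healthier endothelium. The two cells exchange signals across the basement membrane, and falling VCAM-1 suggests less endothelial activation, which could spare podocytes and reduce proteinuria.

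I'd confirm the knockdown by co-staining your sections for TRIM27 with CD31 and a podocyte marker, then go after the signal. Silence TRIM27 in glomerular endothelial cells under high glucose, transfer their medium to untouched podocytes, and measure nephrin against control-hairpin medium. If the podocytes fare better, split the medium into vesicle and soluble fractions to find what carries the effect.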